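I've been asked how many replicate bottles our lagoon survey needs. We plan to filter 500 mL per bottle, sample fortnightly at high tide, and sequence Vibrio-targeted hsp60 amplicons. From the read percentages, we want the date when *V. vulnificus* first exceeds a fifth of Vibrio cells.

Before calculating anything, I notice that our threshold is in cells, while our measurement comes after different sequences have been copied together. Some templates reliably yield more product than others, so replicates can agree on a wrong proportion. Libraries of very strong promoters mislead similarly: many variants never survive cloning, and picking more colonies only describes the survivors better.

Our uneven step is getting from cells to hsp60 reads, and it has a likely direction. *V. vulnificus*, like *V. cholerae*, tends to read high, with a tenth of cells giving nearly a quarter of reads, though the evidence covers only one primer pair. I could announce the crossing early, however many bottles we filled.

Both species carry hsp60 on each chromosome, but primer affinity may also contribute, so I can't just halve their counts. I'll take even and uneven mixtures of counted cells through extraction and sequencing. The even one gives each species' efficiency, read share over cell share. I'll divide by those efficiencies, rescale to 100%, and check that this recovers the uneven mixtures. Then I'll choose bottle numbers from corrected pilot data.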